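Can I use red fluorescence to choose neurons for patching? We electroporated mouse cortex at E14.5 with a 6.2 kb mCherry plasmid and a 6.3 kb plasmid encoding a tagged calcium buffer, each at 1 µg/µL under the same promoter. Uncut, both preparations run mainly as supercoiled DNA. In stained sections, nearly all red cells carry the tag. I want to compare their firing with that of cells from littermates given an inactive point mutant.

Your plasmids are practically the same length and are both mainly supercoiled, so they should move through tissue alike. Yes, choose cells by mCherry as usual.

A marker becomes systematically misleading when it is much smaller than its partner, or possibly when the partner is largely relaxed. The faster DNA seems to reach older cells farther from the ventricle, producing a deep fringe of marker-only neurons beneath the later-born cells that express both. Your mix has no such mismatch, and your staining supports co-expression. There is no reason to rebuild a vector or exclude the lower part of the band.

Keep the current recipe, since equal masses are effectively equimolar at these lengths. Patch healthy red neurons across the labeled band, sampling the same cortical area and similar depths in both groups. Work blind to the construct and treat animals as replicates, either by averaging cells per mouse or by using a mixed model. Report the co-expression fraction from your sections, since an occasional cell will express only one plasmid.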